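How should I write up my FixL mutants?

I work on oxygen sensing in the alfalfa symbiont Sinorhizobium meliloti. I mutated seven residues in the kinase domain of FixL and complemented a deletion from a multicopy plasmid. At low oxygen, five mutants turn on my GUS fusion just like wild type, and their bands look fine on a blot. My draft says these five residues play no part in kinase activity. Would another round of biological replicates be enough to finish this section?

Readings like yours arise whenever FixL supplies enough phosphorylated FixJ to turn the promoter fully on. An intact enzyme does that, but a much slower one may too. Further replicates cannot separate those cases, and your blot measures only abundance.

Your sentence needs an autophosphorylation assay. Purify the five, wild type, and a negative control carrying alanine in place of the acceptor histidine. Under matched low-oxygen conditions, give equal amounts [γ-32P]ATP and take samples within wild type's linear phase. Separate by SDS-PAGE, then divide background-subtracted autoradiograph signal by Coomassie signal. Fit against time and take the mutant-to-wild-type slope ratio, using at least three repeats.

Pick a threshold beyond your variation between wild-type preps (0.5 is sensible, if arbitrary). Anything confidently below it matters for activity despite normal GUS, though you should rule out aggregation by size exclusion.

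Reducing expression might uncover defects, but that fix is unproven, so check it with a known weak variant. Without biochemistry, write that the mutants suffice for reporter activation and their kinase activity remains unknown.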